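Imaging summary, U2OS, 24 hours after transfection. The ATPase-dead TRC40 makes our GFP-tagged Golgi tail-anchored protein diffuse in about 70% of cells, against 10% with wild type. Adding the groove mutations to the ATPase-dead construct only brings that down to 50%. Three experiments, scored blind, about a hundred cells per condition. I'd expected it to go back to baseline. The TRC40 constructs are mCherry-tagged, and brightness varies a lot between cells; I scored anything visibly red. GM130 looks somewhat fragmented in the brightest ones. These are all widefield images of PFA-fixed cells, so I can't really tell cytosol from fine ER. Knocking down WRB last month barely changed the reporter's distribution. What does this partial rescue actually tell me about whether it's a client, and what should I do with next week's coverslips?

It neither establishes nor excludes a client. If your mutations are L190D/I193D, check the transmembrane segment for a central histidine. This mutant releases ordinary clients but retains golgin-84, CASP and giantin, which share one. Charge attraction is a plausible but unproven explanation. Given GM130, also suspect overexpression damage to the Golgi. The WRB result says little about binding, since knockdowns are incomplete and other insertion routes compensate.

- First rescore your existing images in matched mCherry intensity bins, recording Golgi fragmentation separately. Rescue in dim cells with intact Golgi would support trapping.
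- Next week, use about a quarter of the TRC40 DNA, fix exposures, and include mCherry alone and a known client such as Sec61β. If there's a histidine, add ATPase-dead L190K/I193K and a histidine-to-leucine reporter.
- Image live cells before and after a few minutes in roughly 25 µg/ml digitonin. Cytosolic reporter washes out, while inserted reporter stays.

If it remains ambiguous, co-immunoprecipitate from detergent-free cytosol, comparing ATPase-dead TRC40 with both groove mutants. Loss with either charge supports groove binding, while retention with both suggests another binding mode.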